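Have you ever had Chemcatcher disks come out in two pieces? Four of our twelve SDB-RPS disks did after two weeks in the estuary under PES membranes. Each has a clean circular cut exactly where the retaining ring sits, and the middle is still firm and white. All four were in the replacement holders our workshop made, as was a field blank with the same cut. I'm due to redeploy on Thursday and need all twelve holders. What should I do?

The replacement holders are almost certainly cutting the disks as you tighten them. The cut follows the ring and appears in the field blank, which rules out the estuary. The likeliest fault is a sharp edge or burr, followed by a seat that is too shallow, so the ring crushes the disk. A ring that turns against the stack could also shear it.

Today, compare all the workshop holders with an original. Run a cotton bud around the ring and seat to find snags, and measure the recess with callipers. Ask the workshop to round and polish sharp edges and match the original clearance. A thin PTFE spacer between the holder faces can relieve crushing, while a slip washer under the ring reduces twisting.

Clean the modified holders, assemble each with a wet spare disk and membrane, and tighten only until the stack is held snugly. Leave them in water overnight, then check the disks against a light for scoring. If any still cut by Thursday, borrow holders or drop a replicate rather than a site.

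Keep both pieces of each cut disk. The results may be usable if the membrane stayed intact and sealed, so extract the pieces together, treat the blank likewise, and flag them for comparison with intact replicates.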